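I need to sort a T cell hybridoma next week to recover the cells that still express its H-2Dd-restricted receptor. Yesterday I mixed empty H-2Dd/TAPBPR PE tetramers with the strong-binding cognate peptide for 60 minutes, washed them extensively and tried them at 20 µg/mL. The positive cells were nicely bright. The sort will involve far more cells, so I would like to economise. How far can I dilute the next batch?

Change the loading before choosing a dilution. Your batch probably still carries TAPBPR, since even strong binders need more than 60 minutes to dislodge it from H-2Dd, and washes remove only what has come off. A saturating stain hides this. On dilution, expect to need about two and a half times as much reagent for half-maximal signal. Your factor may differ, as the estimate derives from one peptide.

For the next batch, use peptide at tenfold molar excess over monomer and leave it overnight at 4 °C. In the morning, add a tenfold molar excess of biotin for an hour at room temperature, then wash with around 1,000 volumes of PBS on a 100 kDa filter.

Run an SDS gel including a no-peptide sample, and proceed only when the 45–50 kDa TAPBPR band has gone from your preparation. Otherwise, prolong loading, check binding and rewash.

Finally, titrate on the hybridoma, bracketing 1 µg/mL, with refolded and irrelevant-peptide controls. The batch will keep for three weeks at 4 °C.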